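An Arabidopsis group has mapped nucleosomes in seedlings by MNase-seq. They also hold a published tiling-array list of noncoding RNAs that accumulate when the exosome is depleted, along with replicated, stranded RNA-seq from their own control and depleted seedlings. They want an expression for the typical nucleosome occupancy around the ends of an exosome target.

Any list mixes true targets, a fraction p, with mistaken entries. Its mean occupancy at position x is therefore

M(x) = pT(x) + (1 − p)U(x).

If the targets' profile T is flat, every dip in M comes from the others' profile U. M alone cannot separate them, so membership needs its own measurement.

Compute (depleted + 1)/(control + 1) per nucleotide from normalised RNA coverage. Entries sustaining roughly twofold elevation are confirmed, while faint ones remain undecided. Plot confirmed and unconfirmed entries separately, and estimate T from the confirmed group.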